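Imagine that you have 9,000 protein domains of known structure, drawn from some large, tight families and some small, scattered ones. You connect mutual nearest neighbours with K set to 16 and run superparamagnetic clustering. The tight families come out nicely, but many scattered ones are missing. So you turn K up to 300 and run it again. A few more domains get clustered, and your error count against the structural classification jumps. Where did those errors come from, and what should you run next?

Most of you will suspect the new arrivals. But remember, you changed K for everybody. The tight families acquired extra links, probably across their boundaries, and their members can generate most of the jump while the arrivals are mostly right.

The evidence for that division is narrow, so do the bookkeeping yourself. Take the change in errors among domains clustered both times, add errors among arrivals, and subtract the old errors of domains that vanished. Those three terms make up your jump. See which is biggest.

Now, how do we reach scattered families while protecting tight ones? We settle the tight ones first. Throw away E-values above 0.1, and take minus one over log base ten of E as your distance. Set K to two and warm the system until everything melts. Whenever a cluster melts without breaking into two or more pieces of at least three domains, freeze its assignment. Keep one delegate, the member with the smallest total distance to the others. Cluster delegates and unassigned domains at six, and repeat at twenty, sixty-four and all neighbours.

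Score delegates by their first assignment, and check accuracy every round, because an early mistake stays frozen too.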